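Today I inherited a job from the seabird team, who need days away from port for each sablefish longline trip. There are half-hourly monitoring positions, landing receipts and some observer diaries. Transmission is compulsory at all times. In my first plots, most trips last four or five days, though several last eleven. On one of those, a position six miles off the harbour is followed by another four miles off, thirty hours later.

Those thirty hours between two nearshore positions look like a port call with the unit silent. Compulsory reporting doesn't prevent that, and I should be prepared for around an eighth of trips to lack a harbour fix at one end. A polygon would see one long voyage. A gap flag would only tell me to distrust it.

I'll subtract the necessary steaming from the gap. At eight knots, (6 + 4)/8 is 1.25 hours, leaving 28.75 hours spare. If the boat was heading in beforehand and out afterwards, I'll split the track, then look for a receipt matching the vessel, date and fishing area.

Arrival belongs 45 minutes after the earlier fix, and departure belongs 30 minutes before the later one. Splitting halfway would give each trip over fourteen hours of dock time.

I'll screen every gap this way, tuning distance, speed and gap thresholds harbour by harbour, especially where boats pass without stopping. Trawler settings may not suit longliners, so I'll check mine against the diaries, allowing two reporting intervals of error.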